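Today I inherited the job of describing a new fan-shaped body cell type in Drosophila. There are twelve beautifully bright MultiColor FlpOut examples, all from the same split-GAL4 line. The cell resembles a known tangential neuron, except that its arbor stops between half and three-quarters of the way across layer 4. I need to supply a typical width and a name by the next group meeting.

All twelve examples share one driver. A line can apparently stunt what it labels, so neither brightness nor repetition establishes normal width. The evidence for this is slim, so I will check directly whether known types are shorter here than in other lines. Then I will find my cell, by soma and tract, using an unrelated driver or electron microscopy from another genotype, and adopt the extent seen there. Meanwhile, I will report twelve cells from one line, flag the width as possibly underestimated, and withhold a new name.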